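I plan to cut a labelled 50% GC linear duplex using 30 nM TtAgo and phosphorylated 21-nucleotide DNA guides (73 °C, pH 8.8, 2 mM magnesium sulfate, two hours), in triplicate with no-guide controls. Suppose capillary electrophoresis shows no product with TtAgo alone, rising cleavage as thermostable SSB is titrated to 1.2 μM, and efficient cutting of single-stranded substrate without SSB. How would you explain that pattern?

Your single-stranded comparison shows that TtAgo loads its guide and cuts in this buffer, so what the duplex adds is a competing strand. A 50% GC duplex of ordinary substrate length should melt at roughly 80–90 °C, so at 73 °C it opens only briefly and locally, and TtAgo has no helicase activity to force it apart.

I would ask what else rises along with SSB. Its storage buffer brings salt and glycerol, but at a likely few percent of the reaction volume these should shift melting by a degree or so at most, too little to plausibly turn no cleavage into substantial cutting. Matching the buffer across tubes removes even that difference. A nuclease in the SSB would also rise with dose, but it would cut in your no-guide controls containing SSB and would not give the guide-predicted fragment size.

With those controls clean, the best explanation is that TtAgo is limited by access to its target strand. SSB captures transiently opened DNA and slows reannealing, giving the guide time to pair, and more SSB makes more targets available. Single-stranded substrate is already exposed and needs no help. The pattern does not require a direct interaction between SSB and TtAgo, although it does not exclude one.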